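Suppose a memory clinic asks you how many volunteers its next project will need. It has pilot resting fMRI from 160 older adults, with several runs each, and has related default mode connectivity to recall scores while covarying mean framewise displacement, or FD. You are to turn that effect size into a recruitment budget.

Your budget inherits any bias in that effect. Poor recallers might move in rare lurches and good recallers in a steady tremble, with identical averages. Overall magnitude may capture only about half of the variation across motion features.

So go back to the traces. Describe their size and spikiness with the mean, median, standard deviation, skewness, log maximum and gamma parameters. Describe their frequency balance with wavelet variances, and their persistence with Hurst estimates. Average over runs, standardize over people, and run principal component analysis. Test recall against the features and scores, then refit with about five components as covariates.

How do you know five is enough? You don't, because the evidence for that number is thin. Remove the components from connectivity by regression, and ask whether partial least squares can predict the residuals from the motion features better than it does under permutation. If so, add another and repeat.

Now calculate the sample size from both the original and adjusted effects, and budget for the weaker. We cannot know beforehand which that will be, and adjustment can also remove real memory variance.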